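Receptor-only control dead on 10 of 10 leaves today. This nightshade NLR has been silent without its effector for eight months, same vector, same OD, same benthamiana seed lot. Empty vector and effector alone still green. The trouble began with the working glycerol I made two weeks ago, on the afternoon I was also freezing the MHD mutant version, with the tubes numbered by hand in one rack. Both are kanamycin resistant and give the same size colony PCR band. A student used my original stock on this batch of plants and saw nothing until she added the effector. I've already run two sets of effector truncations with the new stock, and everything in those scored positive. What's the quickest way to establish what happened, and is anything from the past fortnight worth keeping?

Your working glycerol almost certainly contains the MHD mutant, through a swap or a mixture. PCR across the MHD region directly from the working, original and mutant stocks, and Sanger sequence the products. Use a scrape rather than a single colony, and check that codon for double peaks.

Meanwhile, infiltrate all three without effector on the same leaves, which should answer it in three days. If the sequence is wild type but death persists, sequence the whole plasmid. Remake the stock from a verified colony of the original, labelled by name.

Both truncation sets need repeating, because their positives can't show recognition. The truncation constructs and any experiments without that stock are worth keeping. Also recheck anything done with the new MHD tube, which may hold wild type.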